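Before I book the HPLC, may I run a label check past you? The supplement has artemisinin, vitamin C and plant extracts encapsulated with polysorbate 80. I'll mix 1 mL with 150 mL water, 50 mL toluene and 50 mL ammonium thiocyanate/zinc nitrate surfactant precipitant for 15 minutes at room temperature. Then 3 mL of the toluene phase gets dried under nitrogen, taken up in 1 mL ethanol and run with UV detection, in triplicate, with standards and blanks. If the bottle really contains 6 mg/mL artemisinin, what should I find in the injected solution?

I'll follow the mass first. One millilitre of supplement should contain 6 mg of artemisinin. If it all enters the 50 mL of toluene, that phase holds 0.12 mg/mL. The 3 mL aliquot then contains 0.36 mg, which ends up in 1 mL of ethanol. The water and precipitant volumes matter only through their effect on extraction.

Could the polysorbate hold some back? Micelles can retain a lipophilic compound, but you are diluting the product about 200-fold and precipitating the surfactant with toluene already present to receive what is released. With four volumes of aqueous phase to one of toluene, a partition coefficient of about 36 gives 90% extraction. Artemisinin is neutral, poorly soluble in water and readily soluble in toluene, so I would expect it to exceed that comfortably with good mixing.

I also wonder about the endoperoxide surviving alongside vitamin C and thiocyanate. Rapid cleavage generally needs something like ferrous iron or haem, whereas zinc is not redox-active. Fifteen minutes at room temperature, with the drug moving away from the water-soluble reagents, should cause little loss.

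Finally, artemisinin absorbs weakly and is usually read near 210 nm, where residual toluene and plant constituents also absorb. A few hundred micrograms per millilitre is readily measurable, though, and interference would require coelution. Thorough drying and a well-resolved peak should deal with that.

If the label is right, I expect about 0.36 mg/mL, or 360 µg/mL, in the injected solution, perhaps slightly less from ordinary handling losses. Bracket that value with your standards, for example from 0.1 to 0.6 mg/mL, and multiply the measured concentration by 16.7 to get the concentration in the bottle.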